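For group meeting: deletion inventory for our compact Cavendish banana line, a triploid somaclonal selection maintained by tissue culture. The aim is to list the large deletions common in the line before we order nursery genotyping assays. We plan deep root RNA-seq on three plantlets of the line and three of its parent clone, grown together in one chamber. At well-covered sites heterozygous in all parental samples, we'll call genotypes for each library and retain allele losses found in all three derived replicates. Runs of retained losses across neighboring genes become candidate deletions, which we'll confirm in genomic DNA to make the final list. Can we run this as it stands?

What could mimic a deletion here? Silencing of one haplotype could, and so could mitotic recombination. Your DNA confirmation handles both, provided it measures copy number. The shared chamber and deep coverage make environmental effects and random dropout small concerns. So I expect the entries on your list to be real.

Could a real deletion never become a candidate? Cavendish has three copies of each region. Losing one can move a site from two to one to an even ratio, which still reads as heterozygous. Is that fatal? Usually not. A large deletion should also remove some alleles unique to that copy, unless another copy is nearly identical there.

But must those alleles vanish from the sample? Only if nearly every sampled cell lacks them. Banana is multiplied from multicellular shoot meristems, so a somaclonal line can remain a mixture of mutant and normal cells. The proportions can differ among plantlets and between roots and leaves. Suppose one root sample keeps a modest share of normal cells. Deep sequencing finds the supposedly lost allele, and the caller may report a heterozygote. Your rule requiring loss in all three then discards the deletion, even if it is common in the line. Can confirmation rescue it? No, because you only confirm what passed the filter.

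I can't tell whether your line is mosaic. I am fairly confident that this filter would miss common deletions if it is, and the short list would give you no warning.

I would change the discovery step before running it. Keep the six libraries, but scan each derived plantlet for regional shifts in allele ratios relative to the parent, accepting partial shifts and those seen in only one plantlet. Then test those candidates by quantitative DNA copy number in leaves and roots from a wider sample of the line before ordering assays.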